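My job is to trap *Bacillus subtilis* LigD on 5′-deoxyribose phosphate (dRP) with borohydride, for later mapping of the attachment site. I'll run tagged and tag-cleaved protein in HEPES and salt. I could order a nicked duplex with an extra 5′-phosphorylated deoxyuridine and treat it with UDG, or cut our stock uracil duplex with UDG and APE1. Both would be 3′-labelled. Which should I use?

The obvious fear is trapping a contaminant, but the size shift between my two protein forms should identify LigD's adduct.

What interests me more is that one option removes a neighbour of the reacting group. Proteins can depend on such neighbours to settle into a productive position. I remember that an antibody fragment can recognise two histone proteins together and give blank blots with either alone.

The stock duplex would be my lone histone, since cutting leaves a one-nucleotide gap that this buffer gives no way to fill. I suspect I'd get little adduct and blame the trapping chemistry.

Unlike Pol β, LigD releases dRP detectably only once that gap is filled, probably because it needs the two duplex ends touching. Using the stock would mean adding 0.6 mM MnCl₂ and 10 µM templated nucleotide, despite the metal-independent chemistry. I'll order the nick, with every template base paired and the deoxyuridine unpaired, treat it with UDG alone, and confirm release before trapping.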